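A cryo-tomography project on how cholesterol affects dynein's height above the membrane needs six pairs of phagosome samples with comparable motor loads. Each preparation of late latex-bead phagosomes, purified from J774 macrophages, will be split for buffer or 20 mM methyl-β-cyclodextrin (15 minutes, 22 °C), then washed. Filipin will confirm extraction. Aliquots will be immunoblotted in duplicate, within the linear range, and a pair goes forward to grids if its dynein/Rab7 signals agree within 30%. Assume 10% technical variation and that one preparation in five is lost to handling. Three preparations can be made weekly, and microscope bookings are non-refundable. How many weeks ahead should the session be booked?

On technical variation alone, the schedule looks easy. If each band varies by 10%, duplicate measurements give roughly 14% uncertainty in the comparison of two ratios, so over nine in ten truly matched pairs pass. With handling losses, about three preparations in four succeed. Three weeks would then deliver six pairs a little over 80% of the time, and four weeks about 98% of the time.

That calculation assumes that the treatment leaves motor load alone. At 20 mM, methyl-β-cyclodextrin can remove phospholipids as well as cholesterol and may release lipid-anchored proteins. Rab7 is held by geranylgeranyl groups, and it helps recruit dynein through partners that include a cholesterol sensor. Treatment could therefore strip dynein, Rab7 or both, and the wash would carry away whatever was released. Unequal loss would make pairs fail systematically, which extra weeks would not cure. Proportional loss would be worse, because the ratio would pass while the treated phagosomes carried fewer motors.

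Filipin confirms cholesterol removal but cannot detect either problem, and duplicate blots in the linear range only measure the ratio more faithfully. The shared incubation temperature and washing are controlled by the buffer half, and splitting each preparation controls for maturation. The cyclodextrin effect remains an unmeasured risk, large enough to matter for a non-refundable booking. Fortunately, the latex beads provide a denominator that it cannot extract.

I would not book yet. Run the first week's three preparations and blot dynein and Rab7 from equal numbers of beads, counted after washing. If dynein per bead stays within the 30% tolerance without a consistent fall and Rab7 is retained, book four weeks ahead, with any good pilot pairs frozen on grids as extra margin. If either protein is stripped, lower the dose or shorten the exposure until filipin still shows extraction with dynein retained, match pairs by dynein per bead, and start the four-week count only then.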